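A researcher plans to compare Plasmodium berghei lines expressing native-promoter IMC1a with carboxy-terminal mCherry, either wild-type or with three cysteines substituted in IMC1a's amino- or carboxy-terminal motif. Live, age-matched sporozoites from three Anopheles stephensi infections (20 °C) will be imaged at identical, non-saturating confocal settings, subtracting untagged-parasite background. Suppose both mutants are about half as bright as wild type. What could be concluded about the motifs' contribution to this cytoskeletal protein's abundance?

Brightness reports abundance provided that each tag emits similarly in every line. The substitutions could conceivably disturb mCherry folding or its surroundings, but they would have to halve its output to explain this result. mCherry folds as an independent barrel and has no cysteines with which the motifs could form disulfides. It is also insensitive to modest changes around cytoplasmic pH. Similar losses from substitutions at opposite ends of IMC1a make a direct effect on the fluorophore less likely still.

The tag and handling could have effects of their own. mCherry may alter turnover and matures more slowly at 20 °C, while dissection medium, coverslip contact and illumination can stress cells or bleach the label. However, all lines share these conditions, development allows days for maturation, and live imaging avoids fixatives and detergents that might preferentially extract a poorly anchored mutant. None offers a likely twofold bias.

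Geometry deserves attention because IMC1a mutations can change cell shape or disperse protein from the cortex. Either could alter peak brightness in one optical section, but integrating background-subtracted signal over the whole sporozoite removes that ambiguity.

On that measure, the mutants contain roughly half as much tagged IMC1a, and each motif contributes to maintaining normal abundance. With the promoter unchanged, reduced protein stability, perhaps through poorer anchoring or assembly, is the likeliest explanation, although imaging alone does not establish that mechanism.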